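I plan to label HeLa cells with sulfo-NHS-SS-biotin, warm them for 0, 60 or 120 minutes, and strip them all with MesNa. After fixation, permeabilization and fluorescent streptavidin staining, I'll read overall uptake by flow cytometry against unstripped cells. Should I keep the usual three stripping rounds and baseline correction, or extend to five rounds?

Best answer: You are counting whatever survives a removal step, and in such assays anything missed gets credited to the protected pool. Biotin left outside after MesNa can thus pass for internalized protein. That causes trouble when the remainder goes unmeasured, or when individual proteins are identified by mass spectrometry, where one that barely enters may be mostly background. Those experiments can need a free streptavidin block before lysis.

You, however, want a bulk fluorescence value, and your zero-minute sample measures the remainder in the same units. Subtraction is enough, and extra rounds would only risk losing cells.

Keep three rounds. Residuals differ among labs, from under 0.1% to about 2%, so read yours from that zero-minute tube. Subtract its mean fluorescence from each warmed sample, and express the difference relative to the unstripped total.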